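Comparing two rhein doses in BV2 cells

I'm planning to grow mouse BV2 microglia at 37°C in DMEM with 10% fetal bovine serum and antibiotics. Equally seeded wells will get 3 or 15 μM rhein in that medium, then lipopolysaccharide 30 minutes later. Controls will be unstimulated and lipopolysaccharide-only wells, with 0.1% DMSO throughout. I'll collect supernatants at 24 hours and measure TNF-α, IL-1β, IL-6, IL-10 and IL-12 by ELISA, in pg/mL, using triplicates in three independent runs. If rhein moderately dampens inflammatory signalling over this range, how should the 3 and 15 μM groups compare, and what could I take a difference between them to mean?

Cytokine concentration reflects both secretion per cell and the number of secreting cells, so toxicity or slowed growth could imitate suppression. To explain a difference of, say, 30–50%, however, the higher dose would have to reduce the working cell population by a similar fraction. Rhein toxicity generally emerges at several tens of micromolar or above, and albumin in 10% serum lowers its free concentration. Much of the TNF-α also accumulates early, before growth differences develop. Cell loss is therefore unlikely to dominate at 15 μM, and a viability reading on the harvested wells would readily confirm this.

The 15 μM group should show less TNF-α, IL-6, IL-1β and IL-12 than the 3 μM group, with both lying between the lipopolysaccharide-only and unstimulated controls. The low dose may barely differ from lipopolysaccharide alone, and IL-1β or IL-12 may be too low to resolve a difference well. IL-10 could move either way, because it is anti-inflammatory but is itself induced by lipopolysaccharide. A consistent fall in the pro-inflammatory cytokines can reasonably be read as concentration-dependent dampening of the inflammatory response, although two doses establish neither an IC50 nor the pathway involved.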